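When is it too early to call something a success? In Arabidopsis repair mutants, chromosomes can pass inspection at the first meiotic division and shatter at the second. The glue between sister copies probably hides the breaks until then, so early scoring exaggerates repair.

In gene editing, an inserted reporter driven by its own promoter can shine although the therapeutic protein is nearly absent, possibly through interference between promoters. Each reassuring signal can appear without the result that it is taken to certify.

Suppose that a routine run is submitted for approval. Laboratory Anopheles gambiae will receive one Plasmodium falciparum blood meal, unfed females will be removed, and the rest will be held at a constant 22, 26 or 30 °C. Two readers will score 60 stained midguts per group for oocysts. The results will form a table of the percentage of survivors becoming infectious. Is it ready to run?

The table claims a later event than the readers will see, and anything lost in the interval will be entered as a success. Oocysts are our first-division chromosomes or our reporter, while gland sporozoites are the real result. The reporter can be redesigned to track its protein, but here, as with the chromosomes, we must look later. Otherwise the 30 °C entry will be roughly seven times too high.

This is because heat also defeats infections that have already established. Conversion to gland infection approaches 100% at moderate temperatures but drops sharply above 28 °C, to about 14% at 30 °C. That estimate is based on little replication, so amend the run to measure it:

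1. Keep the oocyst counts, and add enough mosquitoes for serial dissection.
2. Examine 10–60 sets of glands daily until prevalence plateaus. At 30 °C, continue beyond day 11.
3. Calculate conversion at each temperature as the plateau divided by oocyst prevalence.
4. Tabulate the plateau as the infectious fraction, listing establishment, conversion and timing separately.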